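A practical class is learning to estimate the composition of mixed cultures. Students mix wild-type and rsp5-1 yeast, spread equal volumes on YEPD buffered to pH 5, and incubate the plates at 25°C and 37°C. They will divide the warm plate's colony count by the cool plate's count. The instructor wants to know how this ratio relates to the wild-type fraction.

Let f be the wild-type fraction and e the mutant's plating efficiency at 37°C relative to 25°C. If wild type plates equally at both temperatures, the ratio is R = f + e(1 − f). Thus R estimates f only when e is near zero.

However, pH 5 YEPD lets rsp5-1, like glc7-12, grow at 37°C, although either grows very poorly there when combined with a vma deletion. R will therefore overestimate f. Use unbuffered YEPD, and plate the pure mutant to check e, since the suppression is known only qualitatively.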